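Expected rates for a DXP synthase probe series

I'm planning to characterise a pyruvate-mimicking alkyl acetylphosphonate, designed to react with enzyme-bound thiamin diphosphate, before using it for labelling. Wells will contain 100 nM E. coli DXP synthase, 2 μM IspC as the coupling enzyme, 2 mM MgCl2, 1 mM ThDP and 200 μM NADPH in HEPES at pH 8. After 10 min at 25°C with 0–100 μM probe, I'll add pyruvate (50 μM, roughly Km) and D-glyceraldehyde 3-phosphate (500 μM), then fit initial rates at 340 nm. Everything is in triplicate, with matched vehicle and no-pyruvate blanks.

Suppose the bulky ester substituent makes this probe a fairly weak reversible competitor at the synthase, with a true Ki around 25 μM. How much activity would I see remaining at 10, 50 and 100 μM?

For a reversible competitor, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S). With pyruvate at Km, this becomes 2/(2 + I/Ki), so a Ki of 25 µM gives an IC50 of about 50 µM.

The signal comes from IspC, so inhibition of that enzyme could be mistaken for inhibition of the synthase. However, an acetylphosphonate ester lacks the metal-chelating hydroxamate and dianionic phosphonate that make fosmidomycin a strong IspC inhibitor. IspC is also in twentyfold molar excess and turns over at least comparably fast. It would have to lose most of its activity to become limiting, and modest inhibition would only lengthen the coupling lag.

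Preincubation without pyruvate lets the probe occupy more enzyme than it will once substrate competes, about 67% against 50% at 50 µM probe. If the ThDP adduct reversed over many minutes, early rates would overstate inhibition. For a binder this weak, rough association rates of 10³–10⁴ M⁻¹ s⁻¹ imply release within seconds to tens of seconds, so a brief lag is more likely than a lasting bias.

Pyruvate supply also limits the fitting window. A turnover number of roughly 1–2 per second would consume about 3–6 µM per minute in uninhibited wells, so traces will bend within several minutes. Near Km, though, using 20% of the substrate lowers the rate by only about 11%, and the average over that interval by about half as much. Prompt reading over the first minute or two, after any lag, keeps the error small.

The expected activity remaining is about 83% at 10 µM, 50% at 50 µM and 33% at 100 µM, relative to vehicle. Incomplete inhibition at the highest concentration is what this Ki predicts.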